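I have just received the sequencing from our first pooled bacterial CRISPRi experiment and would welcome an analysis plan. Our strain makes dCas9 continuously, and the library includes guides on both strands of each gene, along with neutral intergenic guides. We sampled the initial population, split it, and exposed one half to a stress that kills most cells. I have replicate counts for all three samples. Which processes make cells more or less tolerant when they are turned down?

Plan to analyze this as two libraries, one of strong knockdowns and one of mild knockdowns. The strong set pairs with the coding strand. It will serve for most genes, but its guides against the ribosome will largely have disappeared before the split. The mild set pairs with the template strand. Although nearly neutral elsewhere, it gives viable partial loss of function in highly dosage-sensitive genes. If you dismiss it as inactive, you could miss a major protective process.

First, assign each guide to its set, and never blend the sets in a gene score. Reserve the neutral intergenic guides for the null distribution.

Next, turn counts into frequencies. Growth without stress is log2(untreated/initial), and the stress response is log2(stressed/untreated). Place your minimum untreated count where agreement between replicates breaks down.

Then choose the guides for each gene. Use the strong set whenever two or more pass. When an essential gene has lost those, switch to its mild set and record that choice. Report an absent response there as inconclusive.

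Average the chosen responses, subtract the null mean, and divide by the null standard deviation to get Z. Assess significance against the intergenic guides by Mann-Whitney, with a false discovery correction.

Now graph the mild set one functional category at a time. I would predict a collective rise among ribosomal genes, since lowering translation tends to protect against killing. That has direct support only for antibiotics in one species, so see how large it is in your system. Do not expect it of all essential genes, as repressing wall synthesis or DNA replication often sensitizes cells.

Finally, look for a small growth cost among the enriched guides as a sign of true repression. Rebuild several as inducible strains, favoring genes at the ends of operons, and titrate to roughly 50–90% of unstressed control fitness. Count colonies before and after stress, because unequal doublings between pools can make slow growth resemble protection.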